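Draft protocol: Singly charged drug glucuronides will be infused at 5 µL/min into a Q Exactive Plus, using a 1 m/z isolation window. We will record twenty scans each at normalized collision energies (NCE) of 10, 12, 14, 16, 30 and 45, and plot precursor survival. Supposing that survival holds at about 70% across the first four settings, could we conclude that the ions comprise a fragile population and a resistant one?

Comments: The inference rests on a response staying constant while a setting moves through its lowest values. Such constancy has two possible sources: the sample may be indifferent to the change, or the change may never reach the sample. The plot looks the same either way.

If NCE 10 through 16 all deliver similar energy, a single population would fragment to the same extent four times. You would be proposing a second population to explain a property of the instrument.

There is a specific reason for suspicion. On the related Q Exactive HF, lipid mediator spectra often barely change below about NCE 18, perhaps because the applied energy has a lower limit. That boundary is not established for glucuronides or the Plus, so locate your own before interpreting the shelf.

1. Compare replicate scans at NCE 10, 18 and 20. Include an unrelated fragile ion of similar mass and charge, since a shared plateau would point toward the instrument.
2. If 10 and 18 agree within scatter, drop the settings between them. If they differ, add lower points. If 20 also agrees, search upward.
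3. Keep one point inside any plateau, sample every one or two units just above it, then widen the spacing.
4. Fit and interpret survival only above the edge.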